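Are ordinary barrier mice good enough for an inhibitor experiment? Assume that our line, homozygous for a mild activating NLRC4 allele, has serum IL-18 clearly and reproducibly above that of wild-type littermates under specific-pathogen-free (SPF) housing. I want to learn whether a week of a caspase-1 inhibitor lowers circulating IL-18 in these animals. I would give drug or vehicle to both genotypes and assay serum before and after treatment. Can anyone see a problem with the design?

The standard SPF littermate comparison does have a weakness, but it concerns mature IL-18 in whole intestine. Wild-type gut has a baseline that depends on microbes, and matching animals does not take it away. In NLRC4 V341A homozygotes, intestinal tissue can show no clear difference until the mice are raised germ-free and that baseline all but disappears.

Your endpoint is serum, where the genotypes already separate in colonized animals. You are making no claim about intestinal maturation or independence from the microbiota, so SPF littermates are sufficient. I would run it like this.

1. Breed homozygous mutants and wild types from heterozygous parents, and match them for age and sex. Choose group sizes from the spread of your serum values and the smallest reduction you would care about.
2. Randomize each genotype to drug or vehicle, spreading litters and cages across treatments so that neither is mistaken for a drug effect.
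3. Collect baseline serum. Dose all groups on the same schedule, and take the final sample at a fixed interval after the last dose.
4. Process and store all samples alike. Assay coded duplicates within the standard curve, keeping each mouse's two samples on one plate and balancing groups across plates.
5. Compare final IL-18 between treated and vehicle mutants, adjusting for baseline and accounting for cage. Use the wild-type groups to judge how close treatment brings mutants to normal and whether it also lowers normal levels.
6. Report the effect with a confidence interval, and describe it as a change in circulating IL-18 under SPF housing.

Rederivation would cost months and answer a question you are not asking. Your design is sound, so go ahead with the barrier colony.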